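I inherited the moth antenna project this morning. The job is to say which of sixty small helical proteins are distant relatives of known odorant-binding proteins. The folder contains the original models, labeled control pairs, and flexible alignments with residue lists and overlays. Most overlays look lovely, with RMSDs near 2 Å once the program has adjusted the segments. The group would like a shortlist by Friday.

What would an unrelated helical protein look like here? Probably lovely as well, since one helix fits another once it can move on its own. Capping the bends wouldn't cure that. I need to know whether the helices are arranged alike. So I'll use the aligner only for its pairings, go back to the untouched models, and compute RMSD from a single least-squares fit of every paired Cα, with trimming off. I'll judge that value together with match length, set the boundary on the controls, and inspect any apparently hinged protein before dropping it.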